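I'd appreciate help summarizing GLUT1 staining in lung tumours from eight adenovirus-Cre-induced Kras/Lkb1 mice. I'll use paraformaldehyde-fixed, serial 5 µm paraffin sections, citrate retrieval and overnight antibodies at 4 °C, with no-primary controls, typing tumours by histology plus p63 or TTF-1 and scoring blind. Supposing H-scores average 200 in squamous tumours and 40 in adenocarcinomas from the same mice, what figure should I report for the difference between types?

An H-score multiplies each staining intensity, from 0 to 3, by the percentage of tumour cells at that intensity and sums the results, giving a scale of 0 to 300. Because the grades are not proportional to protein abundance, a difference in points is the appropriate summary.

The comparison depends on correct typing, and some adenocarcinomas can express p63. That would matter if p63 alone decided the label, but you also have morphology and TTF-1 on serial sections. A gland-forming, TTF-1-positive tumour with patchy p63 is readily distinguished from a squamous tumour with strong, diffuse p63. An occasional mistake would only narrow a gap this large slightly.

Report that **GLUT1 staining was 160 H-score points higher in squamous tumours than in adenocarcinomas (mean 200 versus 40)**. Average the tumours of each type within each mouse, then give the mean paired difference with its 95% confidence interval, using n = 8 if every mouse has both types. A plot joining each animal's two values will show how consistent the difference is.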